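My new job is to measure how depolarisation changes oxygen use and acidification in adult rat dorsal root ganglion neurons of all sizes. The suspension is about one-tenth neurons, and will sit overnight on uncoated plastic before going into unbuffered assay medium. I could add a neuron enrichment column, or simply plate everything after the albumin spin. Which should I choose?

Buffering could hide the pH change, but our assay medium takes care of that.

The case for the column rests on a head count, although the reading is a sum over very dissimilar cells. Whenever individuals differ greatly in output, the commonest kind may barely affect the total. I'd be overrating the glia, especially if I assumed that they were strongly glycolytic, and risking my largest neurons to remove them. In this preparation they can contribute minimally even to acidification, probably because the neurons dwarf them.

I'll plate everything and, since the evidence is slim, verify it. Soon after plating, I'll rinse sister wells repeatedly with medium to dislodge the weakly attached neurons. Next day, both sets get identical injections, followed by NeuN and DAPI staining to confirm that the other cells stayed. I'll scale the rinsed wells' background-corrected rates to the mixed wells' non-neuronal count, before and after depolarisation. If those rates are too small to explain either response, the column stays out of the protocol.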